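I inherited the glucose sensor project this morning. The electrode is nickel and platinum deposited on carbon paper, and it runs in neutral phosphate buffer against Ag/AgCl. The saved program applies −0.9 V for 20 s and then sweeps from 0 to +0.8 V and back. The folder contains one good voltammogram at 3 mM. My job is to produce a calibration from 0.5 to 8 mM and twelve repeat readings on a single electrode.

All those readings share one surface, so I need to consider what each leaves behind. If I simply loop the program, sensitivity will slip, and an ascending calibration could look as though it saturates early.

Which metal needs cleaning? Platinum suggests an oxidizing step, but its role here is making hydroxide. NiOOH reacts with the sugar, and the likely residue is gluconate bound to oxidized nickel. That would explain why resting at 0 or +0.2 V makes reuse worse, while a slightly negative potential helps. I cannot count on the −0.9 V pulse, which may just react the residue further.

I will therefore end each sweep with −0.2 V for 60 s, unstirred, before exchanging the solution and pulsing again. Five complete cycles in fresh buffer will come first.

The mechanism is unproven and the best potential could differ on carbon paper. I will repeat 8 mM on separate pieces with no hold and with −0.1, −0.2 and −0.3 V, choose the least drift in raw peak currents, and then check blanks and spike recovery.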